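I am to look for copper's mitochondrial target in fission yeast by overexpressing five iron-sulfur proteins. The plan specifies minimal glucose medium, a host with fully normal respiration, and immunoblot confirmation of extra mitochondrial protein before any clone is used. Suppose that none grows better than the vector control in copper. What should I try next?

Poor expression is the obvious suspect, but the blots would have excluded it. What remains is that I would have tested each gene in just one, unimpaired background. A factor can seem inert when the second condition that makes it count is missing. Inoculating camelina embryos with Agrobacterium can increase shoot formation, for unknown reasons, but only if they have also been pricked. I can borrow that pattern, though no mechanism.

My missing condition could be a slight mitochondrial weakness, without which I might acquit a real target. In budding yeast, extra ferredoxin relieves copper inhibition in Hap1-defective BY4741, yet not in W303 or HAP1-complemented cells, probably because those have capacity in reserve. For fission yeast this is only a lead.

I would therefore retest ferredoxin in the original host beside a mild respiratory mutant, adjusting copper to slow each vector control without arresting it. I would keep antioxidant genes intact, since losing them can abolish protection or turn it into harm. In the original host, I would also try partial loss-of-function alleles, looking for sensitivity at a dose that scarcely slows the parent.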